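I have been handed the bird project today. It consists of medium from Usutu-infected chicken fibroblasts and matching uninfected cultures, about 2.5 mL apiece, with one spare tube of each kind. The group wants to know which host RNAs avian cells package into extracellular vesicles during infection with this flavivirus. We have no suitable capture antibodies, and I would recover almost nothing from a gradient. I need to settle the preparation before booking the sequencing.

Above all, I must have RNase A in the medium, at 1 U/mL, before giving it an hour at 56°C. Flavivirus particles should fail at that temperature sooner than vesicles do, leaving their genomes open to digestion. If I simply precipitated, I would sequence virion contents too, and no software could tell me which chicken reads came from them. If I only heated, I could lose the plaques yet retain viral RNA.

My order will therefore be an hour's clarification at 5,000 × g, the heated digestion without detergent, and 15 minutes at 3,000 × g, with both spins at 4°C. The supernatant gets ExoQuick-TC, and its carefully drained pellet goes directly into guanidinium. Uninfected tubes get everything too, or I will mistake handling for biology.

I cannot assume Usutu behaves like West Nile virus. Staying in containment, I will test spare aliquots untreated, heated, and heated with enzyme, assaying the pellets for plaques and viral RNA. Selective cargo loss is also possible, so I want electron micrographs and host RT-qPCR on treated and untreated control medium.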